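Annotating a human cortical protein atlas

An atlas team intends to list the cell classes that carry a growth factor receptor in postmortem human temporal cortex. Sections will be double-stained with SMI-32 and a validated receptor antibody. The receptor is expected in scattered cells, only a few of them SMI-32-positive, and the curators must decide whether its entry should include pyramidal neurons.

The telling detail is that the entry would depend on only a few overlaps. In rhesus areas 46 and 24, SMI-32 stains dendrites belonging to some large multipolar ErbB4 cells. These are probably interneurons, although atypical or obliquely sectioned excitatory neurons are not excluded. Whether human cortex or other receptors present the same difficulty is unsettled, so the team should check its own material.

Two observations matter most. Confocal tracing should connect the overlap to a pyramidal soma bearing a dominant apical dendrite. The receptor should also appear with an independent principal-cell marker, such as neurogranin, in the same region. Try to keep the receptor antibody and protocol unchanged, choosing markers from another host.

To probe identity in this new tissue, repeat the original stain with third-host anti-GAD67, using single-stain controls and neighboring cells for comparison. Read single planes to distinguish somatic signal from surrounding terminals. Internal GAD67 supports an interneuron, whereas its absence establishes nothing.

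Leave isolated neurites unassigned, mark conflicts as unresolved, and list pyramidal neurons only when shape and the independent marker both support the entry.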